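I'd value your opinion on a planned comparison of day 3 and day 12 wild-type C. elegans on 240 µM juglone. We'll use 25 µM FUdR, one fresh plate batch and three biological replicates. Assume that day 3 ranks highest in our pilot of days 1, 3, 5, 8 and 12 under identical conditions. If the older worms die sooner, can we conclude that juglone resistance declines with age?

Reviewers often ask about internal hatching, but your FUdR takes care of it. The other issue with a young-versus-old pair is whether the young group catches a trait still on its way up, which would disguise the subsequent fall. Day 1 adults can do this on juglone, sometimes surviving worse than day 12 adults.

That distortion needs a baseline lying off the peak. The early pattern varies from lab to lab and has to be checked locally, which is just what your pilot does. With its maximum on day 3, two ages are enough.

Go ahead as planned. If day 12 worms die sooner, report that juglone resistance declines from its day 3 peak under your conditions.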